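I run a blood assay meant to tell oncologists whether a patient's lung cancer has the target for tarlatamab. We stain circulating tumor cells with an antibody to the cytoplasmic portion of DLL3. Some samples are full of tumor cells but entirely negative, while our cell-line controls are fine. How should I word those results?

Write "cytoplasmic epitope not detected," and add that drug binding is undetermined. Tarlatamab recognizes the extracellular domain, which may survive a splice change that removes your antibody's site. Cell lines cannot warn you about a patient's variant.

Before calling the target absent, stain another pretreatment aliquot with an extracellular antibody, ideally on intact cells, and sequence the transcript's tail-encoding region beside a positive control. Surface staining with altered splicing suggests a missed target. This explanation rests on limited evidence, but nobody should be refused treatment on your current stain alone.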